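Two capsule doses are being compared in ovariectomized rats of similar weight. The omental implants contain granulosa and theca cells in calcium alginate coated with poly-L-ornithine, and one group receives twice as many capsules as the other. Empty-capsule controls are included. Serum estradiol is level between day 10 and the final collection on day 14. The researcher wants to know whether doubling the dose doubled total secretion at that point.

Let N capsules each secrete estradiol at rate q, and let K be clearance. At steady state, input equals removal, so Nq = K(T − C), where T and C are mean treated and control concentrations. With equal clearance, the ratio of total secretion is therefore

D = (T_high − C)/(T_low − C).

Carrying this estimate forward in time would require q to stay constant. In calcium alginate, q can shrink from about day 40-60 even though progesterone, gonadotropin suppression and explant health are preserved. That pattern casts suspicion on the gel, possibly mineral buildup, ahead of luteinization, since strontium gelling may prevent both buildup and decline. The evidence is modest and inconsistent across labs, and uncoated subcutaneous beads can keep secreting steadily, so test any long-term forecast with weekly estradiol through day 90.

Here the final collection is on day 14, well before that window, and no forecast is wanted. The ordinary calculation stands. Compute D and bootstrap rats within groups for a confidence interval. A narrow interval around two supports secretion proportional to dose.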